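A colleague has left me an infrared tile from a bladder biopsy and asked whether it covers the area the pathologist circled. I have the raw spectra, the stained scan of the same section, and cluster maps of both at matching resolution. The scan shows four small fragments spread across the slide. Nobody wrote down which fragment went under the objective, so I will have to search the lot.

That means many half-glass windows. Mutual information (MI) could prefer them, even with glass classed separately, because urothelium sitting on glass still counts as predictable. I want a mild cost for that, while letting tissue clusters pair however they like.

So I need two background masks, from weak raw absorbance and near-white stain. At each placement, I'll count the fractions covered by both masks (b) and by just one (m). Then I'll maximize restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b), starting at α = 0.25, keeping one log base, and omitting the last term whenever b is zero.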